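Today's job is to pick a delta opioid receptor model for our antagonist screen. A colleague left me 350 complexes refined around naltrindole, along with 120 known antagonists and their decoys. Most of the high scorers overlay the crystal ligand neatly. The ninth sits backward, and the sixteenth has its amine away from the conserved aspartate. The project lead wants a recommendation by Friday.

I should benchmark one model from every contact pattern, including those two oddities. Naltrindole won't be present during screening, so its neat overlay cannot tell me which pocket will recognize other antagonists.

I'll compute interaction fingerprints for the top 25, split them into a handful of clusters by Jaccard distance, and take the best scorer from each, counting loners as clusters. Early enrichment over decoys will decide, with some antagonists withheld for confirmation. The oddities may well fail, but the tidy models can also lose to the unrefined crystal, so that competes too.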